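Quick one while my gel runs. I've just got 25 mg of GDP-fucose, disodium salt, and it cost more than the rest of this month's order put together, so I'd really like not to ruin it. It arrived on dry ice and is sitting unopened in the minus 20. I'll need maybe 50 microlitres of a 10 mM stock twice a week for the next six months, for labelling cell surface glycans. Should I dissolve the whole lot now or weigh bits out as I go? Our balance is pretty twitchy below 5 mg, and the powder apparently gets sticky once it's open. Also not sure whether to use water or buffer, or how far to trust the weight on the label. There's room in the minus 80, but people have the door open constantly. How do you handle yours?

Dissolve the whole lot now and freeze single-use aliquots. Weighing out sticky powder will lose more than six months of frozen storage will.

- Let the vial reach room temperature before opening, and tap or spin the powder down.
- Dissolve it in the vial, then keep it on ice. Cold sterile water is fine, but I'd use 10 mM HEPES at pH 7 to 7.5, since acid and alkali both degrade it. Leave out magnesium and manganese until the reaction.
- At about 633 g/mol, 25 mg makes 3.95 mL of 10 mM. Water and residual salt often make the true amount lower, so check the certificate and start with 3 mL.
- Read a 1:200 dilution at 253 nm. With an extinction coefficient of 13,700 per molar per centimetre, a 10 mM stock gives about 0.69 in a 1 cm cuvette. Top up accordingly.
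- Snap freeze 55 microlitre aliquots in tightly capped tubes. You should get 60 to 70, and you need about 52.

Keep most in a closed box at the back of the minus 80, where door openings will hardly matter, and move a month's supply at a time to the minus 20, provided it isn't frost-free. Thaw each on ice just before labelling.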